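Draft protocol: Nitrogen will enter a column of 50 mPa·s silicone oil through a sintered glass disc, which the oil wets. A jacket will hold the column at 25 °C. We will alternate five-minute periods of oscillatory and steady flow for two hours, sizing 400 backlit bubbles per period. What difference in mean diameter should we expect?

Comments: Warming could change the viscosity, but the jacket takes care of that. More troubling is that the control is measured on hardware that has just received the treatment. If a treatment leaves a lasting change, the control inherits some of it and the contrast shrinks.

Here every steady period follows oscillation, whose reverse pulses probably pull liquid into the pores and narrow them. I suspect you would see a misleadingly small difference and underrate the oscillator.

With alumina in viscous, wetting liquids, steady bubbles remain about 25–45% smaller after oscillation, for half an hour or possibly until the diffuser is dried. Glass in oil needs its own check, so revise the order:

1. Start with a clean, dry disc, and tune the oscillator with the column isolated.
2. Once size stabilizes, take every steady recording, spread over an hour to estimate drift.
3. Oscillate at matched mean outlet flow, let size settle, and record for an hour.
4. Return to steady flow for another hour to look for carryover, keeping those recordings out of the baseline.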